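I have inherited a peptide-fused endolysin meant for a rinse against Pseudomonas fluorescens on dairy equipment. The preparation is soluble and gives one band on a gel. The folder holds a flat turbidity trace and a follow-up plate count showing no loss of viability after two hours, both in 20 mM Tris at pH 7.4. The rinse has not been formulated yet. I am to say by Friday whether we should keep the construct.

The plates look like confirmation, but both tests used the same liquid. If that liquid suppresses killing, they would agree anyway. Even without salt, a fusion can fail in Tris at pH 7.4 and remove several logs in HEPES, or in Tris at pH 8.0. I need to vary buffer and pH together and wait longer. Evidence on which buffer suits which enzyme is thin, and even the unfused parent is an unreliable guide.

First, I will split washed cells, at about a million CFU/mL, among 20 mM Tris and 20 mM HEPES, each at pH 7.4 and 8.0. Spare protein can go to pH 6.0, pH 9.0 and water. I will set pH at the incubation temperature, since Tris loses about 0.03 units per degree of warming. The usual 37°C may stress this organism, so I will use 28°C.

Each condition gets a partner tube with an equal volume of enzyme storage buffer, keeping salt carryover low. At 0, 1, 3, 6 and 12 hours, I will neutralize samples and plate them, because turbidity can miss death. My score is log10(control CFU/treated CFU) for partners sampled together. Blank plates get the detection limit, and conditions with dying controls get excluded.

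If something works, I will try 2.5 to 40 µM in the best condition a rinse could provide, without assuming the top dose wins. I am setting the bar now at one log, confirmed in three independent cultures. Any rival construct must face the same panel.

Then comes a separate test with plant isolates, milk residue, real water salts, and the actual contact time and temperature. Cold or salt could erase the effect.

Friday's note will say either "conditionally active, rinse performance untested" or, if everything stays flat, "drop it, no detectable killing under the listed conditions."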